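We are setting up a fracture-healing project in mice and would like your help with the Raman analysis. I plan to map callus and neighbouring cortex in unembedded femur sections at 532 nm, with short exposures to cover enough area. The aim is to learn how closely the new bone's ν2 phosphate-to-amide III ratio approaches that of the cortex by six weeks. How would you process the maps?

Most people would begin by integrating the complete ν2 envelope at each pixel. At 633 nm, in human maxilla and femur and in bovine cortex, that overstates mineral by sweeping in a matrix shoulder near 393 cm⁻¹. The same could happen in mouse callus with your laser, so look for it there.

1. Make separate average spectra for callus and cortex, and examine 380–410 cm⁻¹.
2. Remove the background using anchors outside that interval. An anchor on the shoulder risks stripping out phosphate.
3. Describe 375–500 cm⁻¹ in each average with four Gaussians for phosphate and another near 392 cm⁻¹. Crucially, leave that last one out when you sum the mineral area.
4. Check that the fit stays stable on your short exposures, as it is a description of averaged, finely resolved spectra.

Organic signal under the main band may survive this treatment, so read the ratios as relative measures. If the pixel fits wander, build all the maps from the 410–460 cm⁻¹ integral, using the same baseline rule for callus and cortex.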